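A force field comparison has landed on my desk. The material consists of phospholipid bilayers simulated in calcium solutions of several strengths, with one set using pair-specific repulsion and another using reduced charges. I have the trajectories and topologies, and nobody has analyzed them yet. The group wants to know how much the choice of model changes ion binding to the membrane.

My first instinct is to plot density against depth, but that lumps attached ions together with hydrated neighbors. On phosphatidylcholine, the added repulsion can remove most attachment while barely changing the curve. I need the mean number of distinct calcium ions lying within 0.325 nm of a phosphate or carbonyl oxygen, divided by all lipids. My horizontal axis will be bulk concentration, taken as 55.5 M times ions per water molecule far from the surface. Wherever phosphatidylserine appears, I must include its carboxylate oxygens and leave open which model binds more.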